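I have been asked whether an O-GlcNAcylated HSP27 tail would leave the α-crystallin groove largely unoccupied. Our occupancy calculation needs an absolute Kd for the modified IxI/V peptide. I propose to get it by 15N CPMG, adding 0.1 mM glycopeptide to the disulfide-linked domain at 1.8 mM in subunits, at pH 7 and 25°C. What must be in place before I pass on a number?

Dispersion data give Kd only through the bound population, and with this much excess protein, halving that population can raise Kd about tenfold. For IxI/V peptides on this domain, assuming equal free and bound R2 overshoots the titration Kd by about that factor, although the shift differences come out right. Such an error would make the groove look too empty. I can't assume the sugar either preserves or removes the effect.

I therefore need enough glycopeptide for an HSQC titration to roughly 95% saturation. I will compare affinities however sharp the endpoint looks.

Should they differ while groove peaks stay weak, I will remeasure both stocks, since overestimating the peptide would mimic the problem. Then I will set pB ≈ 0.1/(1.8 + Kd), with the titration Kd in mM, and fit bound R2 freely. That fit takes affinity as an input, so I cannot count it as confirmation.

The occupancy calculation will use the titration Kd, with the CPMG value quoted as support only if it agrees independently.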